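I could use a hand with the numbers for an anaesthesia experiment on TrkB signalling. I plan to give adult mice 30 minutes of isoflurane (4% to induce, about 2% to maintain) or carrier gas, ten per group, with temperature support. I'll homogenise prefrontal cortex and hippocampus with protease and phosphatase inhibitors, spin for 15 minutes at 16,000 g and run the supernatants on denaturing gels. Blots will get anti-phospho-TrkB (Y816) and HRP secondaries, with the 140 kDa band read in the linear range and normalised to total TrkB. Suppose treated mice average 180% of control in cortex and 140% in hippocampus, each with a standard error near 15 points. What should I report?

Your numbers correspond to a 1.8-fold signal in cortex and a 1.4-fold signal in hippocampus, but their precision depends on what the 15 points include. Scaling controls to 100% does not remove their variability. If 15 is the standard error of the difference, the 95% intervals are roughly 148–212% and 108–172% of control, and both increases are significant. If it describes only the treated mean and controls vary similarly, the error of the difference is about 21 points. The intervals then become roughly 135–225% and 95–185%, with P near 0.001 for cortex and 0.08 for hippocampus.

I would also consider whether the band is really TrkB. The sequence around Y816 resembles the corresponding sites in TrkA and TrkC, which run at similar sizes, and normalising to total TrkB would not remove their contribution. However, TrkA is scarce in these regions, while full-length TrkB is abundant. TrkC is the more credible contributor, but if it supplied, say, a fifth of the baseline signal, it would need to rise fivefold to explain the cortical result alone. That is possible but unlikely, so TrkB remains the sensible reading. Immunoprecipitating TrkB and blotting for phosphotyrosine would strengthen the assignment if your antibody is not already validated.

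Report that 30 minutes of isoflurane increased the phospho-TrkB (Y816) to total TrkB ratio to 180 ± 15% of control in prefrontal cortex, with a smaller estimated increase to 140 ± 15% in hippocampus (mean ± SEM, ten mice per group). Show individual animals and the control spread, use the full-length band as the denominator, and give the interval from exposure to tissue collection. Let the actual two-group test determine how firmly you state the hippocampal increase, and claim a regional difference only if a treatment-by-region test, accounting for paired tissues, supports it.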